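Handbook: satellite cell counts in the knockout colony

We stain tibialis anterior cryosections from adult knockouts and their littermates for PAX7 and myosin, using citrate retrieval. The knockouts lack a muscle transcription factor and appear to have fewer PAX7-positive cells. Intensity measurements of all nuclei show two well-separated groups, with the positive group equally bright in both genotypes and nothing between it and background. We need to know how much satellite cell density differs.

A hasty count would exaggerate cell loss if the knockout lowered PAX7 per cell enough to hide surviving cells. Here, mutant nuclei are as bright as control nuclei and none trail toward background, so the routine method applies.

1. Keep citrate retrieval, because it already detects mutant cells clearly.
2. Place one threshold in the intensity gap, so both genotypes are scored alike.
3. Count blind and divide by myosin-positive area, because muscle sizes may differ.
4. Compare animal means, because the mouse is the independent unit, and report the difference in density.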